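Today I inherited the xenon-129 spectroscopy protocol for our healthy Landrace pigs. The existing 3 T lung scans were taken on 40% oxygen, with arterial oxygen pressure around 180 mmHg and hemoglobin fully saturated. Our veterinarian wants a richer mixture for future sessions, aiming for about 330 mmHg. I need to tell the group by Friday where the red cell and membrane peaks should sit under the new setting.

My first thought was that saturated blood leaves nothing to change, but that reasoning comes from the human curve. Pig red cell shifts run the opposite way and seem to keep dropping past saturation, so I need to work from pressure. My estimate is 208.8 − 0.01 × (330 − 180) = 207.3 ppm, down 1.5 ppm, with the membrane staying near 197. That slope is provisional. I will scan both settings in random order, pair each spectrum with a fresh blood gas, and fit our own pig calibration against pressure.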